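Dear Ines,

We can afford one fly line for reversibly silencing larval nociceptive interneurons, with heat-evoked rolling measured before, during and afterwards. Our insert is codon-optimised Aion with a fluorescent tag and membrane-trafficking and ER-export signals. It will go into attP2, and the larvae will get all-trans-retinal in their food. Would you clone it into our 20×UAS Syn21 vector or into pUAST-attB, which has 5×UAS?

Dear Tom,

The usual concern with a single line is an unlucky insertion site, but attP2 is well characterised and works for this opsin.

Think instead about putting a protein engineered to travel well into a vector engineered to make a lot. Each improvement is sensible alone, but the first reduces the need for the second, and together they can deliver enough to upset cells before you ask anything of them.

With your insert in the stronger vector, the casualty could be the "before" measurement. If the problem extends to heat-evoked rolling, which needs checking, larvae would start out responding poorly, so the light would seem to achieve little, and recovery would only return them to an abnormal state.

Take pUAST-attB. With those signals, Aion in these interneurons silences adequately from 5×UAS, while from 20×UAS it impairs nociception without any activating light, for reasons still unknown. Leaving Syn21 behind is a sensible extra precaution. When the line arrives, first test dark-reared, retinal-fed larvae against both parental controls and siblings without retinal. If they roll abnormally, exclude light leaks and lower expression further. Consider stronger expression only if they roll normally and the silencing falls short.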